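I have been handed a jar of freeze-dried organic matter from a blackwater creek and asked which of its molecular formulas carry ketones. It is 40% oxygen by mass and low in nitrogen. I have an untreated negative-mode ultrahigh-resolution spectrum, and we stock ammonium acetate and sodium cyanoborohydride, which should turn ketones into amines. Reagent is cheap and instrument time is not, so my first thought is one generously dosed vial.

One vial won't do. Labeling can peak and then fall, so a fivefold overdose could halve my nitrogen signal and look like an underdose. The cause is unknown and the evidence is narrow, so I must find this material's peak.

Each 2 mg portion holds 2 × 0.40 / 16 = 0.05 mmol oxygen. Against that, I'll run ammonium/hydride equivalents of 2/0.4, 10/2 and 50/10, plus reagent-free controls, all replicated. Each goes in 1 mL anhydrous methanol under argon, with hydride added 30 minutes after ammonium. After 48 hours at room temperature, I'll evaporate, redissolve at pH 2 in the hood because hydrogen cyanide can evolve, and solid-phase extract.

I'll keep the dose where nitrogen-containing signal and extracted nitrogen both peak. For more conversion I can stir for a week, though I'll recover less carbon.

Then I'll search for gains of 1.0316 Da per ketone, up to three, accepting product-to-precursor ratios clearly above the controls'. My count will be an approximate lower bound, and it will include any aldehydes.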